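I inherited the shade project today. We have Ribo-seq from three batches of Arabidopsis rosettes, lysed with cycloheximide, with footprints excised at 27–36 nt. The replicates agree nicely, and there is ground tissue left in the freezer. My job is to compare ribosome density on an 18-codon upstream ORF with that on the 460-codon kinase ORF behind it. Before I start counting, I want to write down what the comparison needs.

Plant ribosomes leave two sizes of footprint, even in cycloheximide: about 28–36 nt with the A-site filled and about 21–25 nt when it is apparently empty. Our slice missed the second kind. That would cancel if both ORFs lost equal shares, but short footprints can cluster in early codons, and my uORF has nothing else. So our ratio is probably low.

I shouldn't oversell this. Enrichment at stops and in leaders rests on one lab, other labs' results are mixed, and our error could be tiny. I need to measure it.

I'll remake libraries from the powder, cutting at 20–38 nt. I'll assign size classes from read ends at stop codons, confirm that the short reads are periodic, and normalize each class separately to see where it concentrates. Then I'll calculate:

corrected ratio = long-only ratio × (long fraction on the kinase ORF ÷ long fraction on the uORF).

That ignores disomes, which I'll collect at 50–75 nt and analyze separately. Meanwhile, I'll label our number "27–36 nt only; probably an underestimate, perhaps a slight one."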